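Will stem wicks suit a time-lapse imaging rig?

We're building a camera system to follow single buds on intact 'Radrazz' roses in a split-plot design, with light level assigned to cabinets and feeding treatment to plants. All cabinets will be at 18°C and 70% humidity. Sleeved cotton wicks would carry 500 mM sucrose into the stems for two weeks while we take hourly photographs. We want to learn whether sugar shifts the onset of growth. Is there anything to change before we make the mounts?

Build the mounts to hold a 1.5 mL tube beside the leaf at the filmed node, and feed through that leaf's central stalk, the rachis. Under your conditions, sugar at 300 mM or above crystallizes on wicks as water evaporates, sleeves notwithstanding. The cost to delivery, if any, remains uncertain, and photographs can't distinguish an unresponsive bud from an underfed one.

Leave just the two leaflets nearest the stem and put the freshly cut tip straight into the solution. Allow room to top up the tube and, at one week, to recut 0.5 cm and resubmerge the tip. Each cabinet needs mannitol controls fed likewise. You can use 300 mM, noting that it is osmotically weaker than your sucrose.

Reserve plants at each light level for harvest, with roughly 3% of their sucrose supplied as ¹³C-sucrose. Compare their stem enrichment against rachis-fed water controls on days four and eight, adding buds if import matters. In dim light, sugar can arrive without starting growth, so report a flat growth curve as a real negative once you've confirmed delivery.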